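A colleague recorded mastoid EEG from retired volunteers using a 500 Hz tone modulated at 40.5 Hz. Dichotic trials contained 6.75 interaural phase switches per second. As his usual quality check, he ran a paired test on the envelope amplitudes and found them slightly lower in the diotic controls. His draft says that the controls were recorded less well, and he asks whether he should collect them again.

This difference does not justify repeating the controls. The dichotic amplitude may be inflated, since the switching response's sixth harmonic is also 40.5 Hz. A small dichotic excess is expected with these settings, and the suppression seen after isolated phase changes is a poor guide to it.

He should average complex spectra from eight-second epochs and compare the harmonic series across conditions. Dichotic peaks at 33.75 and 47.25 Hz that roughly match the excess would support overlap, however small they look beside the main peak. They would not prove it, because the envelope response might itself fluctuate with each switch. Nor can their magnitudes be deducted without knowing phase. If they appear, he should quote the diotic amplitude for envelope encoding and let nonharmonic noise and artifact counts settle the quality question.

The most useful revision for future recordings is 81 Hz modulation, with interleaved controls carrying equally large jumps in both ears alike. The harmonics have dwindled there, so they are less likely to masquerade as a difference in quality.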